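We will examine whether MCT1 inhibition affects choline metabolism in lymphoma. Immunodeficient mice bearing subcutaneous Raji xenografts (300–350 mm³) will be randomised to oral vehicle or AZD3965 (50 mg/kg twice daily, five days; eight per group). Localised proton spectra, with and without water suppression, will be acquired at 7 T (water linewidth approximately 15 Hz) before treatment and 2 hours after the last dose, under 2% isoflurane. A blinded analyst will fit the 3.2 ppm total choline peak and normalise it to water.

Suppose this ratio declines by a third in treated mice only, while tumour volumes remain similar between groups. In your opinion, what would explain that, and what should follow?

The design supports attributing the decline to treatment. Mice are randomised, each tumour has its own baseline, anaesthesia is shared and the fitting is blinded. Similar volumes argue against a simple size effect. Tumours are already roughly 80% water, so increased water content could not plausibly lower the ratio by a third.

One question is whether the lost signal really belongs to choline compounds. Taurine resonates near 3.25 ppm, only about 15 Hz away at 7 T, so some will enter the fit at this linewidth. However, choline compounds contribute nine equivalent protons in a singlet, whereas taurine contributes two in an offset multiplet. Even if taurine supplied a generous third of the fitted area, it would have to disappear almost entirely to produce this result alone. The overlap could shift the exact percentage, but it is unlikely to account for the decline.

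There is also a reasonable mechanism. Raji cells depend on MCT1 for lactate export and have little MCT4 to compensate. Blocking it causes lactate to accumulate and disturbs glycolysis, which could reduce choline uptake or phosphorylation. Phosphocholine is usually the largest component of this peak in proliferating tumours, and its level can fall well before growth measurably changes.

The next step is to snap-freeze tumours after the final scan and measure phosphocholine, glycerophosphocholine and free choline in extracts, together with lactate to confirm target engagement. Choline kinase alpha expression would address the mechanism, and histology for proliferation and cell density would show how much reflects less metabolite per cell. A longer dosing study would establish whether the early change predicts growth control.

The best explanation is a real, drug-induced fall in tumour choline metabolites, probably mainly phosphocholine, and it merits follow-up as an early pharmacodynamic marker of MCT1 inhibition.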